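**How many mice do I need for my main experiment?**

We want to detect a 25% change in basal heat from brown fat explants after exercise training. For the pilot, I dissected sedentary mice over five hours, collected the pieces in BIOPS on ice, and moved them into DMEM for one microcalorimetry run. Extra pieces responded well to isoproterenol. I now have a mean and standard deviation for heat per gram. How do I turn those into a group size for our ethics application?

Your pilot tissue waited on ice, so its mean and spread may not describe the baseline you care about. Expect brown fat stored that way to lose up to roughly half its basal heat, even after warming up in DMEM. Stimulated output survives, so your isoproterenol result does not clear the pilot. Nor can you simply double the values, because the loss may differ between pieces.

Repeat the pilot with the handling you should use in the main experiment:

1. Bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. Cut brown fat pieces of about 4–22 mg, submerge them at once and keep them at 37 °C for no longer than six hours. This is the change that matters, and it keeps output close to fresh levels. Room temperature is untested.
3. Harvest comparable tissue just before loading as a fresh reference.
4. Weigh each piece and keep the total fill constant. For 200 µL, add (200 − mass in mg) µL of assay DMEM, so a 14 mg piece gets 186 µL.
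5. Include medium-only blanks, add any agonist to separate pieces just before sealing, and equilibrate for about 45 minutes.
6. Subtract the blanks and calculate heat per gram over the same interval for all vials, before the cumulative curves level off.
7. Divide the mean basal output of the earliest pieces by that of the fresh ones, and obtain a confidence interval. Warm holding has only modest evidence behind it, so see whether the interval allows a loss that would matter to you.

Now average the basal pieces within each mouse and take the mean, m, and between-mouse standard deviation, s. For 80% power at a two-sided 5% level, you need approximately n = 16s²/(0.25m)² mice per group. Allow a margin for uncertainty in s, and alternate trained and sedentary animals on dissection day.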